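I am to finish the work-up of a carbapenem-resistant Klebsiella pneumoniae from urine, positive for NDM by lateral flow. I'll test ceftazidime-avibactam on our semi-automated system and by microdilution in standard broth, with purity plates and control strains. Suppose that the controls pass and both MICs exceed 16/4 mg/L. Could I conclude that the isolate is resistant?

Both methods use similar media, so I should ask whether they could be wrong together. An enzyme deprived of its cofactor underperforms in every assay that shares the shortage. NDM needs zinc, and standard media apparently hold too little for some metallo-β-lactamase producers, which then test susceptible by both methods.

That error runs in only one direction, though. Scarce zinc weakens the enzyme and lowers the MIC, and I am supposing a high one. Growth above the breakpoint would mean that the isolate withstands the drug with whatever zinc the broth provides. It would also fit the lateral flow result, since avibactam doesn't inhibit NDM.

There would be no discrepancy to investigate. I would accept the MICs and report the isolate as resistant in the usual way.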